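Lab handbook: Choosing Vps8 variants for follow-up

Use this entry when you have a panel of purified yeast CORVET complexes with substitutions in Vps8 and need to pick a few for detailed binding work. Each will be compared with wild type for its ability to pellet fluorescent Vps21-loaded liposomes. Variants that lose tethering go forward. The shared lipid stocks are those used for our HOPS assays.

1. Prepare liposomes with 10 mol% PI3P. Wild-type CORVET can look inactive on a low-PI3P HOPS mix, leaving no signal for a variant to lose.

2. Supply the remaining mol% as dilinoleoyl PC (37.6), dilinoleoyl PE (18), soy PI (18), dilinoleoyl PS (4.4), dilinoleoyl PA (2), ergosterol (8), dipalmitoyl CDP-diacylglycerol (1) and fluorescent PE (1). Omit nothing, since high PI3P is insufficient in palmitoyl-oleoyl lipids or plain dilinoleoyl PC/PE.

3. Extrude to 100 nm and load one prenylated, GTP-bound Vps21 per 1,000 lipids. Incubate 0.17 mM lipid with 100 nM complex for 10 minutes at 27 °C, then pellet. These conditions are known to work for wild type.

4. Include buffer-only and Vps21-free tubes, because only signal exceeding both counts as Rab-dependent tethering.

5. Describe any loss as a defect in this assay. A complex can fail here and still support normal endocytic transport in cells, as happens with N-terminally truncated Vps18.

6. Select variants only from runs in which wild type clearly exceeds both controls.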